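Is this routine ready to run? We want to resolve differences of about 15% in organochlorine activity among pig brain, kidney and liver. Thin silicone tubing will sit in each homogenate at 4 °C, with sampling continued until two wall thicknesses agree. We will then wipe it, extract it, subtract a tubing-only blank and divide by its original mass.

Incomplete equilibration is the usual objection, but your two wall thicknesses address it.

I would look instead at assigning the entire extract to the polymer. When something else contributes and the blank lacks it, the answer comes out high. Ordinary antibody tests for the blood protein ANGPTL3 overstate its active three-chain form in this way, because they count single chains as well.

Your tubing will probably absorb lipid with organochlorines dissolved in it, which clean tubing cannot mimic. Unequal absorption could create or conceal a 15% contrast.

Add two weighings before you start. Silicone sheets in marine mammal organs take up amounts that differ twofold or more, unrelated to fat content: tentatively, 0.3% in brain and 0.6% in leaner kidney. Those values are only a warning for pig tissue and tubing. Use a microbalance on each clean piece, and again after exposure, wiping, a brief water rinse and drying. Check weighing noise with blanks and replicates. Then divide each result by 1 + Kf, where K is the compound's lipid/silicone partition coefficient and f is the fractional gain of that very piece.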